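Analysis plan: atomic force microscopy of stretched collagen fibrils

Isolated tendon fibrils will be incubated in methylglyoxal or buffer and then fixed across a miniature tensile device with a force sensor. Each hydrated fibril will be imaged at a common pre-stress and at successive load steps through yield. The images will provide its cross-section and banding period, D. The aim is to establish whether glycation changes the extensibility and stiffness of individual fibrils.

Each reference image is taken after incubation, when methylglyoxal may already have shortened the period by 1–2 nm, comparable to native extension to yield in tendon. Strain from that reference would confound a shorter start with a longer finish.

We will therefore compare reference periods first. Unless their difference is negligible against control extension, the primary outcomes will be absolute D at yield and the maximum slope of smoothed stress against D, in MPa/nm. Percentage strain will then be secondary, and any claim of a longer period will rest on yield D.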